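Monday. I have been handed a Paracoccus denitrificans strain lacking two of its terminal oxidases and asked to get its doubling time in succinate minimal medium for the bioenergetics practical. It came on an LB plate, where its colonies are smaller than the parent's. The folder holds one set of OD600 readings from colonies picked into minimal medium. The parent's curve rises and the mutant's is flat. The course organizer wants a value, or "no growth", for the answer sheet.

I can't write "no growth" yet. Those cells went from rich to defined nutrition and from solid to liquid in one move, so the flat line could reflect where they came from. Bordetella bronchiseptica with only its aa3-type oxidase behaves this way, failing in defined broth unless it first grows on the matching agar. That is a qualitative observation in one background, with no known cause, so I need to test whether it applies here.

I'll pour succinate minimal plates with 1.5% agar and every supplement in the broth. I'll restreak mutant and parent once and look daily for pickable colonies. Then I'll inoculate broth at equal density from these plates and from fresh LB plates, using three independent cultures each.

If the mutant grows only from minimal agar, I'll measure both doubling times by that route, check viable counts alongside OD600, and put the extra plate in the class instructions. I'll also have the recovered culture sequenced against its stock for suppressors. If both routes fail while the parent grows, "no growth in this medium" is reasonable.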